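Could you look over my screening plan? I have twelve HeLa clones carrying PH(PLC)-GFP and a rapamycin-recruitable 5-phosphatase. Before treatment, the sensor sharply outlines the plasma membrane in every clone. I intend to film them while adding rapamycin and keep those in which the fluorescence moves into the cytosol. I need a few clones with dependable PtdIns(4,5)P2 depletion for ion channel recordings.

Go ahead with the imaging screen. PH(PLC) misleads in settings such as kinase-induced Arabidopsis roots, where it can fail to reach the membrane despite plentiful product, making lipid assays necessary. Your sensor already outlines the membrane in every clone, so it plainly has access to the pool you want to remove, and its release is a standard depletion readout in mammalian cells. Record a baseline, add rapamycin or vehicle, and follow the membrane/cytosol ratio in several dishes per clone. Choose clones with a fast, consistent, rapamycin-dependent drop in most cells.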